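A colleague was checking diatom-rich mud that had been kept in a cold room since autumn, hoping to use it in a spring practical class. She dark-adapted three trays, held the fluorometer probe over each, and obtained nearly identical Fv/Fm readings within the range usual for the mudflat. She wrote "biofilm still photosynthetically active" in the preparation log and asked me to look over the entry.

The entry claims more than she measured. A dark reading shows how efficient the remaining fluorescent photosystem II could be, without testing whether it sustains electron transport when illuminated. After months of storage, the ratio may look normal even though transport is undetectable. Agreement among trays does not help, because all three could be in that state.

I suggested changing the log to "Variable fluorescence is still present; activity has not been established." How often stored diatoms behave this way is uncertain, but a rapid light curve will check her own trays.

She should darken each for the same period, at least five minutes, then raise the irradiance E in 20-second steps to a level that saturates fresh biofilm. From the fluorescence F and the saturating-pulse maximum Fm′ at each step, relative electron transport is 0.5 × E × (Fm′ − F)/Fm′. A measurable curve would justify her original wording. An absent response needs an instrument check with filtered water and active algae. Even then, the cells might be dormant, which she can explore by repeating the curves through a week or more of favourable light and temperature.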